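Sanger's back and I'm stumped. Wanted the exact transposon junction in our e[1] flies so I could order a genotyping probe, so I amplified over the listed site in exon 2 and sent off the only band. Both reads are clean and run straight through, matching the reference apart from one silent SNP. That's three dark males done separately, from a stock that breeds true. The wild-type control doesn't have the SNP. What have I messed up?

Probably nothing. The exon 2 insertion listed for e[1] isn't a dependable genotyping target: dark, true-breeding stocks can give a wild-type-sized product across it, so my best bet is that the lesion lies elsewhere. The SNP in all three males, absent from the control, argues against contamination with your control DNA. Hold off on the probe.

The real lesion is uncertain and e[1] stocks may differ, so check three other explanations in yours:

- Your amplicon misses the listed position. Exon numbering varies between transcripts, and coordinates change between genome releases. Check the FlyBase allele report, then align your reads to confirm they cover the site actually described.
- The stock carries a different ebony allele, or another dark mutation. Breeding true doesn't establish which allele you have. Cross it to an independent, known ebony mutant: dark offspring confirm the gene, while normal ones point to another locus.
- The flies carry two different ebony chromosomes, and only the one without the insertion amplified. A transposon of several kilobases would drop out of an ordinary PCR. This is plausible if the stock is balanced, since TM3 and TM6B usually carry ebony alleles, so look for Stubble, Serrate or Humeral.

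Check the record and markers today, and set up the cross. To see whether you're missing a chromosome, also cross several males to your wild type and sequence about eight offspring. All should be heterozygous for the SNP if both paternal copies amplify, whereas about half will lack it if one drops out.

If you just need loss of ebony function, switch to e[11], since a fresh e[1] stock may give the same result. It makes no detectable Ebony protein, and its deletion of about 500 bp shows by ordinary PCR. Locate the deletion in your stock, place primers outside it, and check that known heterozygotes give both bands.

If you need the e[1] lesion itself, tile the gene with overlapping 1 to 2 kb amplicons, including the promoter and first exon, with wild type alongside. A fragment that fails or grows only in the mutant locates a likely insertion or rearrangement. Recover it by long-range or inverse PCR and sequence both junctions. If all the sizes match, sequence those products for a small lesion.

The silent SNP could occur in other strains, so it can't identify e[1]. It can serve as a linked marker in your own crosses if the other parental stocks lack it and you validate it on known genotypes.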